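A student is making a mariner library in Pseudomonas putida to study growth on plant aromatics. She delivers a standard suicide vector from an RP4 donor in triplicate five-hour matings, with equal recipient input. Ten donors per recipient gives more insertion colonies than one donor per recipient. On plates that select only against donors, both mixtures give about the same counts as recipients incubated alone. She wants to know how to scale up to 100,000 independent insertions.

**1. When would a high donor ratio be a poor way to enlarge a library?**

It is a poor choice when the extra donors kill recipients. Standard suicide vectors carry no entry-exclusion gene, so a cell that has already received DNA remains open to repeated engagement by the transfer machinery. The resulting death is called lethal zygosis. Its sign is that total viable recipients fall as the donor ratio rises, and recover when the RP4 exclusion gene trbK is expressed from the delivered DNA. The edited fraction of survivors cannot reveal this, because dead cells never enter that calculation.

**2. Do her results give any reason to change the vector?**

They do not. Survival is the number of viable recipients after mating divided by the number in the donor-free control. Her plates that select only against donors supply both numbers, and survival is close to one at each ratio. There is no appreciable killing for trbK to prevent under these conditions. The ordinary reading is correct: more donors reached more recipients and produced more insertions. She should keep her vector and use 10:1.

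**3. How should she build the full library?**

First, she should calculate edited cells per mating by multiplying the selective colony count by the dilution factor and by the total suspension volume divided by the volume plated. Next, she should divide 100,000 by that yield to estimate the number of matings, adding a margin because some colonies will be siblings. She should run these in parallel with the same recipient input, ratio and five-hour duration, since her survival result applies to those conditions. She then plates on medium that selects for insertions and against donors, pools the colonies and freezes aliquots. Finally, she sequences the insertion junctions to count unique sites, and adds more matings if the total falls short.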